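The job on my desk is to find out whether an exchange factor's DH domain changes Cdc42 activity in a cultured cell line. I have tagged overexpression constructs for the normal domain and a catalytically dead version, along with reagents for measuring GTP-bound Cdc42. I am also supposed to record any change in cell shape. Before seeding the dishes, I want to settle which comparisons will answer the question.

The usual design takes the dead domain as zero and credits the normal domain with anything above it. Its flaw is that any effect common to both disappears. A protein that cannot catalyse may still bind, and in PC12 cells the overexpressed βPIX DH domain raises Cdc42-GTP whether it is wild-type or dead. Calling that mutant dominant negative would get the direction backwards.

The rise isn't established for other DH domains or cell types, and labs' results disagree, so I need to see what my construct does in my cells.

The main change is to include the tag by itself. I'll transfect tag, normal domain and dead domain side by side and harvest them at the same time. For each lysate I'll divide GTP-bound Cdc42 by total Cdc42, then compare each fragment with the tag. If the dead one shifts that ratio reproducibly, upward or downward, it isn't inert.

Next I'll ask whether it disturbs the endogenous factor's association with myosin. One practical test is to immunoprecipitate that factor using an antibody whose epitope lies outside DH, and blot for it and for myosin IIB. Less myosin per recovered factor than in the tag sample would mean reduced association. I'll compare cell shape with the tag sample as well.

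Why does Cdc42 go up in the PC12 case? Myosin II appears to bind and inhibit these factors at the DH domain, so the fragment likely competes for myosin and sets them free. But active Cdc42 itself pulls the complexes apart, so even a clear loss of myosin wouldn't tell me which came first. I don't need that answer to choose a baseline.

I'll seed for three conditions and treat the dead domain as a perturbation unless it proves to leave my readouts unchanged.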